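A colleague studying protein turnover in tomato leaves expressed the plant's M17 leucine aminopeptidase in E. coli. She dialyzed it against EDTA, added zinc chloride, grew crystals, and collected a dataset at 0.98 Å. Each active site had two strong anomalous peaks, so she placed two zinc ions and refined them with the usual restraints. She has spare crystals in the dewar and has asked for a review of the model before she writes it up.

Anomalous peaks near 1 Å arise from several transition metals, so hers locate the ions without identifying them. An M17 enzyme made in E. coli can keep host manganese at both sites through EDTA treatment and crystallization with zinc alone. The evidence is too limited to say how often, so she should test her own crystals.

Refinement would scarcely object. Mn²⁺ has 23 electrons against 28 for Zn²⁺, so misplaced zinc settles near 0.8 occupancy or takes a higher B-factor, while restraints conceal a bond difference of about 0.1 Å. Before final refinement, she should do the following.

1. Back-soak a crystal in metal-free solution, because mother liquor also fluoresces, and record an X-ray fluorescence spectrum. Manganese emits at 5.90 keV and zinc at 8.64 keV.
2. Collect from that same crystal at 0.98 and 1.305 Å, on either side of the 1.283 Å zinc edge, keeping Friedel mates separate.
3. Calculate two anomalous difference maps with refined model phases and one resolution cutoff.
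4. Divide each site's long-wavelength peak by its short-wavelength peak, using visible sulfur peaks to calibrate for noise. This is the deciding comparison. Zinc gives about 0.2, manganese gives about 1.6, and intermediate values may mean a mixture.
5. Name the element from the spectrum, since iron, cobalt, nickel, and copper peaks also rise. If several candidates remain, bracket further edges, such as that of manganese at 1.896 Å.
6. Refine with the supported element's scattering factors and distances, about 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Look for flat residual density and B-factors like those of the ligands, and refine occupancies separately if a site seems depleted.

Her paper can then state what the crystal contains, although the cofactor used in the leaf remains a separate question.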